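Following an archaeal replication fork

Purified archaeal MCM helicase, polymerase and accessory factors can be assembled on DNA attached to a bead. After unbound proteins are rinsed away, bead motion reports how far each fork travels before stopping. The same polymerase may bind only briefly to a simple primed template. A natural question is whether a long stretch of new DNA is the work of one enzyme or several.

Brief binding in isolation does not establish turnover at a fork, where partners may hold the enzyme. Measure uninterrupted runs with no added polymerase, with active polymerase, and with equally concentrated polymerase lacking synthesis and exonuclease activity. All three are needed because a dead enzyme may still bind and stabilize the helicase. If both additions lengthen runs equally, suspect stabilization, and check it with helicase alone. If dead enzyme gives shorter runs than active enzyme, suspect exchange. Replacement after spontaneous dissociation cannot push runs below the rinsed baseline, although displacement can.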